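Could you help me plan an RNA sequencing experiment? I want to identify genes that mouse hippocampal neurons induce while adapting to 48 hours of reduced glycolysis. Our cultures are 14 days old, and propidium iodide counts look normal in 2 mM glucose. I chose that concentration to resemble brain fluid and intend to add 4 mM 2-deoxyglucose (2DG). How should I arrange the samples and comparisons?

At one glucose to two 2DG, neuronal death over two days rises as the absolute concentrations fall, even though there is less inhibitor. Your 2 mM glucose may become inadequate once 2DG competes with it, so your gene list could reflect dying neurons and a greater share of glia.

Settle the medium before collecting RNA. Run glucose/2DG at 10/20, 5/10 and 2/4 mM for 48 hours, alongside each glucose concentration alone and controls with mannitol replacing 2DG. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei, and compare each mixture with its own control across independent preparations. Expect 10/20 to be the best candidate, although evidence for any particular cutoff is thin. If it kills cells, try more glucose.

Confirm that your chosen mixture spares survival through 72 hours and lowers NADH/NAD+ after about two hours. Then harvest treated and matched control wells from each preparation at 48 hours, including preparation as a blocking factor in the expression analysis. Stain sister wells to document survival at harvest.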